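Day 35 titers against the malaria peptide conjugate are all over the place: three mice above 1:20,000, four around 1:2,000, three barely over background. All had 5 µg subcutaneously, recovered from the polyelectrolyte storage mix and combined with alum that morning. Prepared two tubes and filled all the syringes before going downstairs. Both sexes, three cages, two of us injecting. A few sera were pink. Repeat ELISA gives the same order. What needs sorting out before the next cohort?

My best bet is uneven dosing from alum settling in the tubes and waiting syringes. The repeat ELISA makes assay error unlikely, and mild hemolysis rarely explains such a spread. First, sort the titers by tube, filling order, injector, sex and cage, although ten mice will only give hints.

1. A trend with filling order suggests settling. Use one tube, resuspend before every draw, and fill each syringe immediately before injecting.
2. A difference between tubes suggests incomplete release or adsorption. Release one pool, check that dilution does not turn it cloudy, and measure the conjugate. Mix with alum for 30 to 60 minutes, then assay the supernatant, aiming for over 80% bound.
3. A difference between injectors suggests leakage or placement. Have one person give 100 µL at one site, pause before withdrawing, and record wet fur.
4. Females often respond more strongly, so balance groups by sex and cage. If the mice are outbred, MHC differences could also contribute, and an inbred strain should help.

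Before using more animals, dispense mock doses into tubes using both routines and compare their turbidity and antigen content. If delivery proves uniform, include a fresh conjugate control and a 15 to 20 µg group next time, since 5 µg may be near the response threshold.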